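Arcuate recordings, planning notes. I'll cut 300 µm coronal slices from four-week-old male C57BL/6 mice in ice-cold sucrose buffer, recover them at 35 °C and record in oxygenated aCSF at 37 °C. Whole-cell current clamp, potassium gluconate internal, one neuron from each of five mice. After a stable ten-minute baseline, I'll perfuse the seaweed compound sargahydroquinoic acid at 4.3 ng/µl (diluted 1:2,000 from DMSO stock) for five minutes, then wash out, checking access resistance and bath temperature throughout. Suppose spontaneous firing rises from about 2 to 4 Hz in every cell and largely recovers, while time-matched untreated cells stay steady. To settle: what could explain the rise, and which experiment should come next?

Let's imagine we credit the compound and turn out to be wrong. What could our checks have missed? Steady untreated cells, stable access and temperature, and recovery on washout argue against drift or a deteriorating recording. But DMSO arrives and leaves with the compound, and untreated cells never see it.

So we size that up. A 1:2,000 dilution gives 0.05% DMSO, roughly 7 mM, alongside about 10 µM compound. That is below the 0.1% routinely tolerated in slices. To explain our result, it would have to double firing reversibly in all five cells. A small solvent effect is possible, but one that large is unlikely, and we can cover it by matching DMSO in all future solutions.

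Our best reading is that sargahydroquinoic acid reversibly increases arcuate firing. It could depolarise the recorded neuron directly, by closing potassium channels or opening a cation conductance, or it could increase excitatory input or reduce inhibition.

Next we repeat the application with fast synaptic transmission blocked by CNQX, AP5 and picrotoxin, establishing a new baseline with 0.05% DMSO throughout. If the rise disappears, we pursue synaptic input. If it persists, we measure membrane potential and input resistance in tetrodotoxin, where continued depolarisation would support a direct action.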